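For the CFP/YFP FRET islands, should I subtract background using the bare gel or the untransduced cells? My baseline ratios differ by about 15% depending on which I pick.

Use the untransduced cells, provided they are on comparable islands and imaged with the same settings. They account for cellular autofluorescence as well as the gel, medium and camera offset, whereas bare gel leaves the autofluorescence in your signal. That is usually stronger in the CFP channel, so it can readily shift a ratio by 15% when the sensor is dim.

I would do the correction in this order:

1. Subtract the camera offset and flat-field each channel, since uneven illumination makes background depend on position.
2. Subtract nearby bare gel from every cell measurement, including the untransduced ones, for each channel and time point.
3. Take the median remaining signal of the untransduced cells as the autofluorescence in each channel, and subtract that from the sensor cells.
4. Calculate the ratio last, excluding cells below roughly three to five times the autofluorescence in either channel.

The main trap is using apparently negative cells within a sensor island. They may express a little sensor or pick up light from bright neighbours, which makes you oversubtract. Islands printed without virus are better, or a separate untransduced gel at similar cell density. Direct YFP excitation is a sensitive way to check that they really are negative.

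To see which correction is right in your existing data, plot baseline ratio against directly excited YFP intensity, or total brightness if you lack that channel. For a single-chain sensor, the better correction gives the flatter plot, and the two methods should converge in bright cells. If the 15% gap persists in the brightest cells, suspect sensor in your negative cells or a processing error.

If you have no trustworthy negatives for this dataset, use bare gel and keep only the bright cells. Reporting responses relative to each cell's baseline also helps, although leftover background still distorts their amplitude, so use one method throughout. Next time, print a few empty islands on every array.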